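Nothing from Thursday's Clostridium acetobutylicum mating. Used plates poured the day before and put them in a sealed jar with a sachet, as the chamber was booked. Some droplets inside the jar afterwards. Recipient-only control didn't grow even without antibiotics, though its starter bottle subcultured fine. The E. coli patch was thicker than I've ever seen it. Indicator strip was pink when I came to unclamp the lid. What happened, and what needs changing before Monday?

Oxygen almost certainly killed the recipient. A pink resazurin strip means the jar wasn't anaerobic, which also explains the thriving E. coli and the dead control from a healthy starter. Droplets can come from the agar, so they don't show that the sachet worked.

The likeliest cause is a leaking lid, followed by a spent or undersized sachet. Plates stored in air would have added to the damage, but wouldn't alone keep the strip pink.

1. Test the jar today. Clean and inspect the rim and O-ring, replacing the ring if cracked or flattened, then run it with a fresh sachet and strip. The strip should turn white within a few hours and stay white overnight. If it doesn't, try the same sachet lot in another jar: white there implicates your jar, while pink in both points to the sachets.
2. Check that the sachets are in date, anaerobic rather than microaerophilic or CO2 types, and rated for the jar's volume. Water-activated types may need a fresh catalyst. Close the lid within a minute of opening one.
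3. Pre-reduce mating and selection plates for at least 24 hours, ideally over the weekend, along with any resuspension medium.
4. Book even a short chamber slot for mixing and spotting, since vegetative cells can die before the sachet takes effect. Take in the washed donor pellet, add actively growing recipient, and seal the jar inside with a fresh sachet and strip.
5. Repeat the recipient-only control and check the strip through the wall after two to four hours, while there's still time to start again. Keep spare cultures going for that.

If you can, include a recipient streak on reduced agar in the test run, since growth within a day or two is the best proof that both jar and medium work. If the jar hasn't passed by Monday, borrow another or wait for the chamber.

If the control grows next time but transconjugants are scarce, try drying the mating plates unsealed and inverted at 37 °C for one to two days before pre-reducing, and let the spots dry fully before sealing the jar. Dry agar probably holds the cells in closer contact. It may not help in your species, so split one mixture between fresh and dried plates to check.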